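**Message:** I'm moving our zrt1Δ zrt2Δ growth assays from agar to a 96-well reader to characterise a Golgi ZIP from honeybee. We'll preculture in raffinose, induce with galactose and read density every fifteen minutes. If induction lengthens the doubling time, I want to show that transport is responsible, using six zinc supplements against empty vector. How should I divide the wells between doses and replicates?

**Reply:** The allocation depends on what the doses can distinguish, and yours all push in one direction on a protein with two effects. Whatever empties one compartment loads another. If the loading does the damage, supplying more cargo deepens the defect, which is also what an unrelated stress would do.

Your series should be revealing if growth is limited by zinc leaving the Golgi. On agar, however, a ZIP of this class can inhibit the same host, probably because of zinc arriving in the cytosol. That is known for just one protein and needs checking in liquid. Should it apply, extra replicates would only measure an ambiguous decline more precisely.

Give the wells first to a test for rescue by TPEN, a cell-permeable chelator. Run both strains in six galactose conditions: untreated, TPEN at 20, 10, 5 and 2.5 µM, and 3 mM ZnCl₂. Three independent transformants per strain, in duplicate, take 72 wells and leave room for blanks. Treat the first run as a pilot, since the 20 µM and 3 mM figures come from plates.

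At a TPEN dose that the vector strain tolerates, ask whether the ZIP strain's own doubling time shortens. Avoid relying on its ratio to vector, which also improves when the control slows. Faster absolute growth would support cytosolic zinc excess, so spend any further replicates on that comparison.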